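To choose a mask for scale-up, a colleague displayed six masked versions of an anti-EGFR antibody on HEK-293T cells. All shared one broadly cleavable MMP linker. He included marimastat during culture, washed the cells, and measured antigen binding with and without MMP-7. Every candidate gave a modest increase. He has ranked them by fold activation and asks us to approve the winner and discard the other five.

The usual practice is to rank digested-to-undigested ratios and trust the inhibitor to protect the baseline, but that baseline may contain antibody that is already cut. HEK-293T expresses MMP-2, -11, -15, -16 and -17 and can nearly fully activate this kind of construct. Marimastat leaves some of that activity, which can compress the ratios and hide the best mask. Before choosing, he should do the following.

1. He should put each mask on a length-matched 3C linker. Masks that allow binding on both linkers without enzyme need improvement. Those that allow it only on the MMP linker are probably being removed by the host.
2. If the host is implicated, he should borrow or build a knockout of all five genes. This is the change most likely to clear the background. Building one means electroporating Cas9 with three guides per gene, sorting single cells and sequencing all loci in each clone, over several weeks or longer.
3. He should establish that unmasked antibody expression equals that of parental cells, and use knockouts in any later cellular readout too.
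4. He should transfect the panel near 70% confluence, replace the medium with Opti-MEM at 24 hours and harvest at 48.
5. He should normalize for expression and calculate each leak as (undigested − mock)/(unmasked − mock), expecting agreement with its 3C partner. With the masks tagged, a blot for the antibody should show no lower, tag-free band before digestion.
6. He should advance the least leaky candidate that regains approximately unmasked binding when digested.

For interim work, he can titrate marimastat from transfection, use the lowest nontoxic plateau dose and remove it just before a short digest. That ranking remains provisional, even if he switches to GM6001.

Evidence for the knockout is sparse, and findings elsewhere are mixed. His own paired controls should settle the matter before anything is discarded.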